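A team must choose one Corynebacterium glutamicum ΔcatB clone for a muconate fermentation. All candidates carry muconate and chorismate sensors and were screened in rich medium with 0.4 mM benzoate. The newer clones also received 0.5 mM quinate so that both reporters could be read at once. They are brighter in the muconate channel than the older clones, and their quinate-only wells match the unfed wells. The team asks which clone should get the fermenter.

A hasty ranking would credit the newer clones with brightness that may come from their feed.

**Question 1. Why do the quinate-only wells fail to make the comparison fair?**

They show only that quinate gives no signal by itself. In this background, it strengthens the response to benzoate despite having no route to muconate. The effect depends on QsuB, which diverts quinate carbon to protocatechuate.

**Question 2. How should the ranking be rebuilt?**

Grow old and new clones side by side with no precursor, benzoate, quinate and both, using biological replicates and unsaturated doses. From mean per-cell fluorescence, find E = (F_both − F_quinate)/(F_benzoate − F_none). A value reliably above 1 indicates amplification. Rank clones only within a shared feed, preferably the one intended for the fermenter. Do not rescale the old data with a borrowed factor, because the size of the boost may differ.

**Question 3. Does the brightest clone then win?**

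It joins the shortlist. Extra fluorescence could reflect regulation or physiology without extra product, so measure muconate by HPLC or LC-MS before committing the fermenter.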